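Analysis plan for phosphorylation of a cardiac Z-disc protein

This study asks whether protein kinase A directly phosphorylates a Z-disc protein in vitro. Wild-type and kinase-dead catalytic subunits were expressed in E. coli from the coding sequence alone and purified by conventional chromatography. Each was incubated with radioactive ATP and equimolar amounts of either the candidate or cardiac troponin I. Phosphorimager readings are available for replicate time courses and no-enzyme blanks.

These signals arise as enzyme transfers radioactive phosphate from ATP to protein. With GST fusions, labelling can depend on the tagged preparation despite normal controls, which calls for cleaving or swapping the tag. These subunits never carried a tag, so the standard analysis applies. We will subtract blanks, fit the linear part of each time course, and divide the candidate's rate by that of troponin I. Reproducible labelling by wild-type enzyme, absent with the mutant, will be reported as direct phosphorylation in vitro, together with that relative rate.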